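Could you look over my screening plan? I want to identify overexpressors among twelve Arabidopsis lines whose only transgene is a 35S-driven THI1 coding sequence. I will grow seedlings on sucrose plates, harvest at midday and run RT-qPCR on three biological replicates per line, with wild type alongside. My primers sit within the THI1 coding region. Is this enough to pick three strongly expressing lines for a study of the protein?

Go ahead with your coding-region primers and choose the lines with the highest total THI1 transcript. Normalize each sample to stable reference genes, divide by the wild-type mean, and check that the increase holds across your three replicates.

Totals can mislead when Arabidopsis seedlings carry 35S-driven THIC and THI1 together. In those plants, both totals can sit near wild type while free thiamin climbs more than tenfold, most likely because the plant lowers its native transcripts as the transgenes add theirs. Such lines need transgene-specific assays beside the totals, followed by separate measurements of thiamin and its two phosphates.

Your plants carry THI1 alone, and in single-gene lines the total generally shows overexpression plainly. A second primer set is therefore unnecessary for your question. Expect little extra vitamin B1 from these plants, although that is no obstacle to studying the protein.

Run the screen as you designed it, and take forward the three lines with the strongest consistent increase over wild type.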